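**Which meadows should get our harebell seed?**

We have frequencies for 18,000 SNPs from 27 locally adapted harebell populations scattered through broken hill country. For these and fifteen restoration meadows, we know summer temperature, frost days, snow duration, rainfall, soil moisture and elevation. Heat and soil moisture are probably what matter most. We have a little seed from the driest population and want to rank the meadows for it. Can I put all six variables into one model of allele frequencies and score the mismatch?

**Accepted answer**

I would fit each variable on its own, then combine the coefficients into a geometric genomic offset. Temperature, frost, snow and elevation usually track each other, and 27 populations give a joint model little information about which deserves the credit. The resulting errors can hurt your ranking more than the double-counting from separate fits.

Put all filtered SNP frequencies in Y and standardized environments in X. Pick K from a genetic PCA, then fit the latent factor mixed models:

```r
B <- sapply(1:6, function(k)
  LEA::lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B)
```

For each meadow, let d be its difference from your source, using X's scaling. Compute `mean((B %*% d)^2)` and favor low values. These are not establishment probabilities.

This relies on your list containing the real drivers. If it holds only proxies, consider jointly fitting the environmental principal components covering about 95% of variance. The benefit of separate fits is unvalidated in the field, so see whether that alternative, squared Euclidean distance and leave-one-population-out refits pick the same meadows.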